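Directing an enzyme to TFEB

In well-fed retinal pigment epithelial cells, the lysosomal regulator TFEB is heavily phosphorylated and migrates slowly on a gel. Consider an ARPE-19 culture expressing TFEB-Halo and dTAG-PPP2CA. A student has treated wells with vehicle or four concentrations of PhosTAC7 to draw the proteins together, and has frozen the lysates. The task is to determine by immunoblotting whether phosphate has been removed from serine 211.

A weaker phospho-band is insufficient evidence, since chloroalkane bridges can deplete TFEB-Halo dose-dependently without detectably dephosphorylating it. Report total TFEB relative to a loading control, and phospho-serine 211 relative to total TFEB. The latter must fall with compound in cells carrying active enzyme, but not in matched inactive-enzyme or tag-only controls. Where TFEB simply fades, retain the phosphatase and substitute the bromoTAG-dTAG pair, whose non-covalent bridge BDPIC supports rapid TFEB dephosphorylation. Use 100 nM for two hours initially. Every new combination of target, tags and ligand requires this validation.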